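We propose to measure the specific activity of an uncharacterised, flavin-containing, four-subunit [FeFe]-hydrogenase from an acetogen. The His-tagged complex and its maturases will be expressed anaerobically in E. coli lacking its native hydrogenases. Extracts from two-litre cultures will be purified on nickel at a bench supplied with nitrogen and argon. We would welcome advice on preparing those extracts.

Reviewers often query background from host hydrogenases, which your strain eliminates.

The unspecified step, however, stands between the enzyme as made and the enzyme as measured. Molecules disabled there can still be purified and weighed, so handling losses masquerade as intrinsic properties. Bench work may tempt you towards detergent in a closed tube, and you could end up describing a fast hydrogenase as a sluggish one.

A thermophilic counterpart purifies after B-PER treatment with only a few percent, at most, of the activity it has after sonication with reductant and flavin. The evidence covers just that enzyme and doesn't identify a cause, but it justifies a default.

Please specify pulsed sonication below 10 °C in 20 mL of buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide. Include nitrogen saturation of buffers and argon flushing of samples, which let the counterpart survive without a glovebox. Allow detergent only if it gives comparable specific activity from a divided pellet with identical additives. Finally, some [FeFe]-hydrogenases are said to keep better with fresh dithionite, so verify resin compatibility and include a comparison with and without it.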